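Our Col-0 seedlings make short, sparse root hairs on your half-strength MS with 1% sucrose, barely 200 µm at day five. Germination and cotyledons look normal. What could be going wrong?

My best bet is the surface the roots are growing on. Hairs are very sensitive to gel firmness and moisture, and roots that are embedded or lying in a film of water often make short, patchy ones. Sow on top of about 1% plant-grade agar, let the surface moisture dry off first, and stand the plates nearly vertical. Seal with micropore tape for consistent gas exchange. Agars also differ in their impurities, so borrow some from a lab that gets good hairs.

Next I'd check the medium. Half MS is about 2.2 g/L of salts, and I'd add 0.5 g/L MES and adjust to pH 5.7 with KOH, because hairs get shorter as the pH falls towards 5. Even correctly made, it contains enough phosphate to keep hairs fairly modest. If you need longer ones, use phosphate-free salts and add back 50 to 100 µM phosphate, bearing in mind that this can also change root growth.

The measurement could be contributing too. Hairs close to the tip are still elongating, and those pointing towards the lens look short. Photograph roots undisturbed on the plate, since hairs collapse quickly in dry air, and measure in-focus hairs about 2 to 6 mm behind the tip.

To separate these in one week, sow the same seed on your current plates, fresh buffered medium with your agar, and fresh buffered medium with the borrowed agar. Put someone else's Col-0 alongside on each, and measure about ten roots per group. Improvement on both fresh media points to preparation or pH, improvement only on borrowed agar points to the gel, and a difference between stocks points to your seed.

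If everything stays short, transfer a few seedlings to 50 to 100 nM NAA for a day. Long new hairs show that they can elongate properly, and I'd then try about 0.8% Phytagel in place of agar, along with a different growth chamber. Roots can also acidify their surroundings despite 0.5 g/L MES. That may matter little in Col-0, but you can check by including plates with 10 mM MES (1.95 g/L anhydrous, still pH 5.7) in that round.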